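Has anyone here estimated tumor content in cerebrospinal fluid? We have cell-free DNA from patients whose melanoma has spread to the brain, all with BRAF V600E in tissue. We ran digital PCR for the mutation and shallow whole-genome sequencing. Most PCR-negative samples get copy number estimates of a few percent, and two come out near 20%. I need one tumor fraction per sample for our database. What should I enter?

The usual first move is to trust the more sensitive assay and enter zero for every negative. That could erase your two most informative samples, because a detection limit at BRAF sets no ceiling on genome-wide tumor signal.

Find your pipeline's floor before entering anything. Run tumor-free fluids that are absent from your reference panel, together with patient fluids independently known to have low burden. Controls alone may read too low. In plasma, ichorCNA can stick near 5% even at 6× with low-purity settings, although it often goes below 3% or reaches zero with tumor DNA still present. You will have to check which happens in spinal fluid.

Next, compare the assays within quartiles of positive allele fraction. If sequencing estimates stop falling while PCR values continue down, enter "unquantifiable" for that band.

If 20% clears your floor comfortably, record those two as plausible PCR misses, and check tissue profiles, other collections and clinical course. A tiny value of exp(−300 × nanograms assayed × expected allele fraction) means scarce DNA cannot explain them.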